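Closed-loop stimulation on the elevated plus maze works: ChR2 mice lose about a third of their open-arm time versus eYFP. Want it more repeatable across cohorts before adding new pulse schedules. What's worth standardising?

Baseline open-arm time and delivered light matter most. In a closed loop they interact, because a mouse that explores more also gets more stimulation. I'd standardise these, in order.

1. Fix the lighting at the level that already works, measuring lux at both open-arm ends and the centre. Mark the maze's position on the floor.
2. Measure power at the patch cord daily, record each implant's transmission before surgery, and keep the virus lot, dose and expression time constant.
3. Lock the trigger rule, including the tracked body point, zone boundary and behaviour on exit. A 1 to 2 cm gap between on and off boundaries prevents flicker. Check latency with an indicator LED that only the camera sees.
4. Match age, sex, housing, handler, time of day and test history. Allow an hour in the room and a fixed five minutes after connecting.
5. Keep cable length and slack the same, since drag discourages exploration.
6. Set placement exclusions and the primary outcome beforehand, and log closed-arm entries, distance and total stimulation time.

Interleave blinded eYFP controls in every cohort and include cohort in the analysis. When you add schedules, keep the current one as a reference and use maze-naive mice, because open-arm exploration falls on retesting. Size those groups for an effect smaller than a third, as first estimates often run high.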